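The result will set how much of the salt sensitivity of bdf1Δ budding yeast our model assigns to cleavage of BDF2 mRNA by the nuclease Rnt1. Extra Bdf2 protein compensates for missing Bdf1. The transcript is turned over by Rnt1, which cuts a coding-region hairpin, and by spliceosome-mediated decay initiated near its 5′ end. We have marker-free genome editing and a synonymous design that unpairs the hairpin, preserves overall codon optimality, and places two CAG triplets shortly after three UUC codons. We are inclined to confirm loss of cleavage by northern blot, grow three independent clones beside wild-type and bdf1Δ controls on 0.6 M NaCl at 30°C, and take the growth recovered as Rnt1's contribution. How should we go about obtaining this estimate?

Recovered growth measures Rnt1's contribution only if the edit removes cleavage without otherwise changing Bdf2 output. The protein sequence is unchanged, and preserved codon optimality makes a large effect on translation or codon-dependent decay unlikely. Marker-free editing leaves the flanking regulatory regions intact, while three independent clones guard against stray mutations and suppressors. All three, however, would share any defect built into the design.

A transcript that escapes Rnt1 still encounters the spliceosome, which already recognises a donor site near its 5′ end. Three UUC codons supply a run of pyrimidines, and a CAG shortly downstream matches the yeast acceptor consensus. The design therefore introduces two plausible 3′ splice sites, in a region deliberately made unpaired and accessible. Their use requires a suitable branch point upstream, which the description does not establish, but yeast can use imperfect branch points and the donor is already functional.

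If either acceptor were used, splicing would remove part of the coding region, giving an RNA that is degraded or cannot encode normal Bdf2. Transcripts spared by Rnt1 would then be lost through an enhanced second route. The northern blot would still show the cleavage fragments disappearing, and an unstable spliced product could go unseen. How much growth would that cost? It depends on the fraction of transcripts diverted, which the sequence alone cannot tell me. Any that escape splicing would still make normal Bdf2, so the strain might recover substantially and look convincing while falling short of what removing cleavage alone would achieve. The model would then assign too little of the sensitivity to Rnt1. Neither the wild-type nor the bdf1Δ control would reveal the shortfall, since neither shows what a clean loss of cleavage looks like.

I would recode the hairpin before editing, choosing synonymous changes that unpair it without putting an acceptor motif after a pyrimidine run. Confirm loss of cleavage by northern blot, and check salt-treated cells for new junctions by RT-PCR from upstream of the donor to beyond the edit and native acceptors, ideally in a nuclear exosome mutant that preserves unstable products. Then use that allele's recovered growth as the estimate. I am unsure whether the original acceptors would be used, but avoiding them costs very little.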